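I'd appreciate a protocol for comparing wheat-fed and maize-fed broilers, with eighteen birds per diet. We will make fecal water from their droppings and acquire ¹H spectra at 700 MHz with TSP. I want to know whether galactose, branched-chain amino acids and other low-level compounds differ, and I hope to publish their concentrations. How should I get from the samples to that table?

Spectra of unfiltered chicken fecal water contain a broad background, concentrated at 1–5 ppm, that differs from one sample to the next. Ordinary integration treats it as metabolite, and weak peaks like yours are the most vulnerable. It probably reflects macromolecules, though the source has not been pinned down. Neither Bligh–Dyer extraction nor a doubled relaxation delay gets rid of it, whereas ultrafiltration leaves little or none.

Here is what I would do for both diets:

1. Clean the glycerol from each 3 kDa filter by centrifuging 500 μL of water through it for 5 minutes at 14,000 × g. Do this ten times in total.
2. Apply 350 μL of fecal water and spin for 30 minutes at 14,000 × g, keeping it at 4 °C.
3. Record all filtrates with the same settings, then phase and apply linear baseline correction.
4. Overlay the spectra on one scale. With narrow TSP and baselines at zero, go ahead and integrate. If distortion persists, examine phasing, water suppression and the filters.
5. Spike spare aliquots with your targets before filtration and calculate recovery against unspiked partners. Unfiltered chicken samples read consistently higher than filtrates, and whether that reflects background or filter losses is unresolved.

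If you cannot filter all thirty-six, run them all unfiltered and correct them numerically. At every point, subtract the lowest value within 175 Hz on either side. Next, subtract the mean of the first sixteenth of the corrected spectrum, making sure that stretch has no signals. Confirm the important differences at nearby widths and in filtered aliquots.

That route leaves less consistent baselines and a wider unusable zone around water. Most concentrations fall, although a few, including galactose, can rise. Even baselines tuned to match filtrates don't prove the numbers correct. Given your targets, filter all thirty-six and publish the recoveries with the table.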